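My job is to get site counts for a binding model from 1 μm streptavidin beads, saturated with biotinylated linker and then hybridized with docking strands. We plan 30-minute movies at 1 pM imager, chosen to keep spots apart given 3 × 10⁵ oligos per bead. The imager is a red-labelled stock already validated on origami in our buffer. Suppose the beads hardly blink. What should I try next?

Bad imager is the obvious suspect, but this stock works on origami in the same buffer.

What I notice instead is that the probe dose rests on a capacity rating. Such a rating says how much material fits, and whenever only a small part of it is usable, an experiment tuned to the rating is starved of signal. Tight packing might obstruct assembly or the probe's approach, although neither has been tested here.

At an on-rate of 10⁶ M⁻¹ s⁻¹, my movie gives each site about 0.002 events. The rated capacity would yield some 500 events per bead, but a few hundred sites would yield about one. I could easily throw away a normal batch as a failure.

Hundreds of sites, roughly a thousandth of nominal, is what this preparation can give, though the evidence covers one product. Extra linker, sonication and fresh beads don't close the gap, so I'll raise the imager to 500 pM for 30 minutes, giving 0.9 events per site, and lower it if spots overlap. I'll record whole beads using HILO and astigmatism, merge consecutive localizations into events, and invert a kinetic simulation of events against site number. Noncomplementary beads should give far fewer events, and half the movie should return the same corrected count. That count goes into the model with the on-rate I assumed.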